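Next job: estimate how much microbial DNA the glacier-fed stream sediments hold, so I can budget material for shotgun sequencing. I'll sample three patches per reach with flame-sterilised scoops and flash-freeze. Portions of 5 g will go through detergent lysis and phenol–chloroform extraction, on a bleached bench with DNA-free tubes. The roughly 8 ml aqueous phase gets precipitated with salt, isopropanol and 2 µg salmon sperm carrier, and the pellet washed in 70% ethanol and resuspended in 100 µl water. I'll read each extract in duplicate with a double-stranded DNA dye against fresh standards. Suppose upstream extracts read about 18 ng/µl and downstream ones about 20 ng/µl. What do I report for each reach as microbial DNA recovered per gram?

I'll follow what ends up in the final tube. Detergent, phenol and salt can disturb a dye assay, but precipitation and washing should remove most of them. The salmon sperm carrier, however, is DNA. It precipitates with the sample, survives the wash and, being at least partly double-stranded, lights up the dye. Adding 2 µg and resuspending in 100 µl gives up to 20 ng/µl with no sediment at all.

My readings of 18 and 20 ng/µl correspond to 1.8 and 2.0 µg in total. Dividing by 5 g would give 360 and 400 ng/g, but the carrier alone could supply all of that. Can I subtract it? That gives minus 40 and zero ng/g, which shows only that recovery or dye response is imperfect. If half the carrier were lost or undetected, the same readings could conceal roughly 200 ng/g of sediment DNA. The difference between reaches is also easily explained by a ten percent difference in pellet recovery.

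I also consider stray DNA from reagents, tubes and handling. With these precautions, I would roughly expect picograms to a few nanograms, whereas shifting this reading appreciably would take hundreds of nanograms. It could matter when sequencing a very poor extract, so I would keep blanks, but it cannot explain these numbers.

I can't report a microbial yield for either reach. I would write "not determined, indistinguishable from added carrier", and expect libraries from these extracts to be mostly salmon. I would re-extract using linear polyacrylamide or DNA-free glycogen, run full process blanks, and measure with a high-sensitivity dye assay. Then I would multiply the blank-corrected concentration by 100 µl and divide by 5 g to budget material, treating that as total recovered DNA. For the existing extracts, 16S qPCR against a carrier-only blank could provide a rough bacterial estimate.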